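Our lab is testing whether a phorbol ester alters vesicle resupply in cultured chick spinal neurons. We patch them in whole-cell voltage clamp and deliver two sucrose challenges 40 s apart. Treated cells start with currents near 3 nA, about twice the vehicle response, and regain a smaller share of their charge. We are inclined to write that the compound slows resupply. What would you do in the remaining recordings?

I would check access resistance first, because sucrose can drive it up between challenges. The same rise takes proportionally more from larger currents, so your treated cells could merely appear slower.

Just before each challenge, step down 5 mV and calculate resistance as that step over the peak capacitive current. Plot recovery against the first response's peak multiplied by the rise in uncompensated resistance. If recovery falls as that product grows, shrink the currents with a partial dose of a slowly dissociating receptor antagonist and see whether the difference survives. Report only relative charge recovery.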